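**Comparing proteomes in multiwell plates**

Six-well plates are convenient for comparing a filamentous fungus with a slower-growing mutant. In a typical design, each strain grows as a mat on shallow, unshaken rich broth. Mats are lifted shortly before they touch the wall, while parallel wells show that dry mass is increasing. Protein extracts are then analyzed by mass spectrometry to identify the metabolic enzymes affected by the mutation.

Set the harvest by the free amino acids left in each well. A small mat may already have consumed half, and mass can increase after they are exhausted, so apparent mutant effects may reflect starvation. Filter and deproteinize the spent broth, assay its amino acids, and divide by the concentration in uninoculated broth. Pilot each strain, starting near one fifth surface coverage, and compare only wells with similar fractions remaining, about half or more. This cutoff is provisional, so check an earlier harvest and whether another nutrient runs out first.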